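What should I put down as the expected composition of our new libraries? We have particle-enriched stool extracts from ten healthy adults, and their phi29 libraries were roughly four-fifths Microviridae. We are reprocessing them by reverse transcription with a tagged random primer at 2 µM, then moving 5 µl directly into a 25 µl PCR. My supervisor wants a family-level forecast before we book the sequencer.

Forecast about four-fifths Microviridae again, or somewhat more, using each donor's phi29 result as that donor's baseline.

Your protocol is a form of sequence-independent single-primer amplification (SISPA). With no phi29 and no second-strand reaction, it looks as though it should lose single-stranded DNA viruses. However, reverse transcriptase copies DNA too, and single-stranded genomes can be primed at temperatures that leave duplexes closed.

Now calculate the primer carryover: 2 µM × 5 µl / 25 µl gives up to 0.4 µM. That is a normal working concentration, so leftover random primer can add the second tag in the PCR itself. A forecast that ignores this route could be tenfold too low or worse.

If the two sets of libraries agree, you still won't know the true abundance, because both may favor the same genomes. The evidence is limited, the mechanism is unproven, and other labs report mixed outcomes. Pilot a few donors, and measure their leading Microviridae and tailed phages by quantitative PCR in unamplified extract.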